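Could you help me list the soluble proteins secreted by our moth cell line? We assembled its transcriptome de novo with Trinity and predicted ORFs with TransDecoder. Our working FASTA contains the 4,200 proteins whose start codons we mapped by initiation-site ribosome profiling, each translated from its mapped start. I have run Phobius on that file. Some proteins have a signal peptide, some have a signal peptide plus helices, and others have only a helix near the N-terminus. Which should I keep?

Filter directly on the Phobius output you already have, keeping proteins with a signal peptide and no transmembrane helix.

An early helix needs a second look when the start codon is only a prediction. TransDecoder can begin upstream of the true start, and the added residues push a signal peptide inward until Phobius reads it as a membrane helix. In that case, you would trim to the nearest methionine before the helix and predict again. Your sequences, however, begin at experimentally mapped starts, so Phobius has already seen the right N-termini. Trimming would remove real residues and could make a true membrane anchor resemble a signal peptide.

The usual procedure is therefore the right one.

1. Tabulate the signal peptide call and the number of transmembrane helices for each protein. Both appear in the short output format.
2. Keep every protein with a signal peptide.
3. Move any of those that also have a helix to a separate list of predicted membrane proteins. They enter the secretory pathway but probably remain in a membrane.
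4. Add the proteins with helices and no signal peptide to that membrane list, including those whose only helix is near the N-terminus.
5. Check the cleavage sites of the soluble candidates with a second predictor, such as SignalP, and flag disagreements.
6. Annotate the candidates by homology, and flag likely residents of the endoplasmic reticulum or lysosomes, since these also carry signal peptides.

Report the result as the predicted soluble secretome among your 4,200 proteins with mapped starts. It does not cover transcripts outside that set, and it will miss proteins that leave the cell without a signal peptide.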